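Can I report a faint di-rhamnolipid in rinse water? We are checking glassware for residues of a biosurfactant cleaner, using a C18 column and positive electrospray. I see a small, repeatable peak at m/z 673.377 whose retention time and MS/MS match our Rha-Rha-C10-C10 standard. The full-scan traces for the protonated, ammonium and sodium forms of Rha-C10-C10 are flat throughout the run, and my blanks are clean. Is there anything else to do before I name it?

A signal like this can come from a di-rhamnolipid leaving the column, or it can be generated in the ion source while a mono-rhamnolipid is eluting. In the second case, released rhamnose probably attaches to intact molecules, although that mechanism is inferred from limited evidence. The warning sign is a faint ion 146.058 Da above a dominant mono-rhamnolipid ion, with the same apex and profile. Exact mass and sugar losses would not expose it.

Your mono-rhamnolipid traces are flat, so there is no abundant partner from which the source could build this ion. Your peak also appears where authentic di-rhamnolipid elutes, which on C18 is normally ahead of the corresponding mono-rhamnolipid. Being small is no reason to distrust it.

Go ahead and report Rha-Rha-C10-C10, detected as its sodium adduct and identified by accurate mass, retention and MS/MS against a standard. No extra source experiments are needed. If you want a concentration, use your normal calibration, or write "detected" if the response is below your quantification limit.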